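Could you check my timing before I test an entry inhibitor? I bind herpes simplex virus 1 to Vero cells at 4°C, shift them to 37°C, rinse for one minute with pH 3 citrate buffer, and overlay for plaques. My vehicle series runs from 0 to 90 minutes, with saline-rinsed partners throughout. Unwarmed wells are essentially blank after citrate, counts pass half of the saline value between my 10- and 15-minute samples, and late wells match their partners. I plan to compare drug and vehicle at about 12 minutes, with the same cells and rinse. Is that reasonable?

Yes, go ahead at about 12 minutes.

Timing needs more suspicion when neutralizing antibody ends the incubation and the interval is borrowed from another assay. Half-escape from antibody depends on the reagent and can come much later than genome release, even though uptake happens first. You stop entry with citrate, which inactivates exposed virus chemically, and your interval comes from that same procedure in the same cells. The blank unwarmed wells show that the rinse works, and your samples bracket the midpoint, so you need no further calibration.

Bind virus in the cold to replicate drug and vehicle wells, warm them for 12 minutes, and rinse half of each set with citrate and half with saline. Stagger the wells so that all receive equal warming and acid exposure. For each treatment, divide the plaques after citrate by the plaques after saline. Vehicle should give about 0.5, and a reproducibly lower fraction with drug indicates that the virus is slower to become protected from the acid, which is the usual sign of delayed entry.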